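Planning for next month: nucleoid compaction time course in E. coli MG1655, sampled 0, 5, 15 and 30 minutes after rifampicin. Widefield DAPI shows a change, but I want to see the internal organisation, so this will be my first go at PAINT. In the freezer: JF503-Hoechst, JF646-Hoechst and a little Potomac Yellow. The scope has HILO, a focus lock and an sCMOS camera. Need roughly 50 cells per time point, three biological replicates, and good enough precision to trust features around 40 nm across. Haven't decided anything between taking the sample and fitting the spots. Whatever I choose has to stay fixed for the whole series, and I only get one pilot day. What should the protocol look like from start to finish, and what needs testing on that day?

I'd use JF646-Hoechst for DNA, because cellular background is lower in the far red, with Potomac Yellow for the membrane. Keep JF503-Hoechst as the fallback.

- Grow cells to OD600 0.3 to 0.4 in one consistent medium. Take time zero, add rifampicin to 100 µg/ml, and include a 30 minute solvent control.
- Sample straight into fixative, giving final concentrations of 2% formaldehyde and 0.05% glutaraldehyde in phosphate buffer, for 30 minutes. Don't pellet first, since that disturbs nucleoids.
- Wash, quench with fresh 0.2% sodium borohydride for 3 minutes, and wash again. Attach cells to poly-L-lysine chambers, permeabilise with 0.5% Triton X-100 for 45 to 60 minutes, rinse thoroughly and add gold fiducials.
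- Image in fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusted to pH 8.0 after adding the MEA, with no oxygen scavenger. Binding supplies the blinking, but both probes are brighter in this than in PBS, and the thiol doesn't cut the DNA events short.
- Start with about 0.5 nM of each probe, freshly diluted. Use HILO at midcell, roughly 100 nm pixels, 1 to 2 kW/cm² and 30 ms frames. Record about 30,000 DNA frames, then 10,000 membrane frames.
- Fit with an sCMOS-calibrated maximum likelihood method, correct drift and link consecutive detections.

On the pilot day, bring already fixed 0 and 30 minute samples, plus whichever looks most compact by DAPI. First confirm that fixation and permeabilisation preserve your DAPI result, comparing formaldehyde alone. Then test 0.2, 0.5 and 1 nM probe on the most compact nucleoids, where overlapping events can create false structure. Compare PBS with the Tris/MEA buffer on the same cells, washing three times between them and checking photons per frame and event duration before linking. Try 20, 30 and 50 ms exposures, and check probe-free and membrane-only wells for background and bleed-through.

Finish with one long movie to find where resolution levels off. Aim for nearest-neighbour precision of 10 nm or better and FRC resolution below 40 nm, with features reproduced in both halves of the movie. If you miss that, drop the membrane channel and spend the time on DNA.

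At 15 to 20 cells per field, budget about three imaging days. Put each replicate's time points on one chamber slide and randomise the imaging order.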